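Isolate washed villi to blot a fragile intestinal transporter

In bench experience, a membrane amino acid transporter in scraped mucosa from mouse small intestine can be too degraded for Western blotting. The loss is enough to rule out phosphorylation measurements that depend on a blot. Washed villi released with cold EDTA give quantifiable blots that can reveal daily phosphorylation changes, making them the best bet despite needing more time and tissue.

This is not a like-for-like comparison, and the cause is unknown. Scraping may expose ruptured cells to digestive proteases, but washing, inhibitors, EDTA, tissue amount or differences in animals and diet could instead explain the contrast.

From step 2, work at 0–4°C, using calcium- and magnesium-free PBS. Add protease and phosphatase inhibitors at collection and lysis, withholding phosphatase inhibitors until lysis if treating live villi.

1. Open the intestine lengthwise at room temperature and gently remove contents and mucus, leaving the mucosa attached.
2. Cut 1–2 cm pieces. Wash three times in 20 mL PBS, shaking vigorously for 10 seconds each time.
3. Rotate slowly for 30 minutes in PBS with 2 mM EDTA, then discard the liquid.
4. Add 20 mL PBS, invert gently five times and collect the supernatant. Repeat with 15 vigorous inversions, keeping fractions containing villi.
5. Pellet for five minutes at 1,500 rpm. Resuspend in PBS and pellet for three minutes at 1,000 rpm.
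6. Sonicate twice for five seconds in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5.
7. Clear at 2,000 × g for 15 minutes, then spin the supernatant at roughly 100,000 × g for one hour.
8. Resuspend membranes in 30 µL of that buffer, snap-freeze and store at −80°C.
9. Before loading, incubate 15 µg protein in reducing Laemmli buffer for 20 minutes at room temperature.

Quantify phosphorylation as (phosphorylated transporter/actin)/(total transporter/actin), and confirm antibody specificity with knockout tissue. In bench experience, the transporter also degrades in isolated villi, so limit 37°C treatments to about 10 minutes, and 20 at most.

This applies to mouse LAT4, with villi workable from duodenum, jejunum and whole small intestine, mainly in C57BL/6J males. Check before relying on either preparation for other proteins, other species or ileum alone, which yields little material. Scraped mucosa, frozen immediately, remains suitable for real-time PCR.

If scarce tissue forces you to scrape, first split spare jejunum among direct scraping, scraping after washes with inhibitors, and villus isolation, then lyse and blot identically. Adopt a scraping method only if it preserves the full-length protein as well as villi do.

By default, wash the intestine and isolate villi cold, with inhibitors.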